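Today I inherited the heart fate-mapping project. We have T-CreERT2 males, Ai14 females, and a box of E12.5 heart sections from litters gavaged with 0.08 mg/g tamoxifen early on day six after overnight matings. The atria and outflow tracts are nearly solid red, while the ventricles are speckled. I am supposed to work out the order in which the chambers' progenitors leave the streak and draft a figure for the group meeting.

I cannot rank departure by redness. That dose stays active for a day or longer, and T strengthens between the streak and bud stages. Later cells probably recombine better despite having less drug, so speckled ventricles could well be the earliest.

What I need is the order in which chambers lose label. I will mate for two hours, call that E0, and dose separate litters at E6 plus 8 hours, E7, E7 plus 7 hours and E7 plus 11 hours. Parallel litters will give me morphological stages. At E12.5 I will calculate red myocardial area over total myocardial area per chamber, comparing within each heart. Whichever drops out first left first.

The link between Cre level and efficiency is only correlative, so I will at least check our levels by staining both stages together for the oestrogen receptor domain. Nuclear Cre and recombination PCR will establish onset. An E5 dose can set a minimum for persistence, but should label sparsely and may still mark late mesoderm. For direct ventricular labelling that spares atria, I would request Foxa2-CreERT2.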